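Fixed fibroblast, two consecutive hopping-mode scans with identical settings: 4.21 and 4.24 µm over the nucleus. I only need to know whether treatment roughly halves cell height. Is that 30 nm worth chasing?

No. That 30 nm is about 0.7% of the cell's height, and the change you're looking for is about 2.1 µm, some 70 times larger. This is good repeatability for hopping mode on a cell, so keep your settings and carry on.

Variation between cells will matter much more, so spend the time on one scan each of more cells. A reasonable start is 10 to 15 cells per condition in each of three independent preparations, with treated and control samples fixed side by side because fixation can change height. Choose cells by a rule set beforehand, at similar confluence, and leave out rounded mitotic ones. Compare the preparation means, since those are your real replicates.

Include some bare substrate in every scan, level the image using only that area, and measure to the top of the nuclear region the same way each time. A coarse pixel grid is enough for this and will speed things up, provided the hop height still clears the steep parts of your tallest cells.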